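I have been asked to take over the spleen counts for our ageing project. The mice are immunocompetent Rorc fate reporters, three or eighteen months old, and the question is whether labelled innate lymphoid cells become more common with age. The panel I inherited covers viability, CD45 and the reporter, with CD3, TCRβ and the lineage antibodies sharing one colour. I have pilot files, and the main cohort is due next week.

Events reach this gate by being labelled and looking receptor-negative, which also describes αβ T cells that have downregulated CD3 and TCRβ. T cells are so plentiful that these could be around 40 to 80 percent of my "ILCs." They retain CD5, so I will give it a separate colour, set the cutoff with a fluorescence-minus-one control and each spleen's T cells, and count only CD5-negative events. That range is thinly supported, so I need each animal's own fraction. The pilot files get described by their markers, with a warning about T cells.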